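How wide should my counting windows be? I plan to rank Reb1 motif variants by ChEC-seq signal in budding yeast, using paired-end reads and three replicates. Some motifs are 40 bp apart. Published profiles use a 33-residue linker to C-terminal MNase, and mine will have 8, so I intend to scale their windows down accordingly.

**Best answer:** You're inferring a tethered tool's working radius from just one piece of its tether. The location and mobility of the anchor also contribute, and can outweigh that piece.

Your anchor is Reb1's C terminus, and this fusion cuts essentially alike with either linker. Shrunken windows would discard real cuts and could make good motifs look weak.

Don't count on a short linker to draw cuts inward. It can even cost the whole signal, as with C-terminally tagged Rap1, probably because MNase can't get to the DNA. If you haven't built the strain, keep 33 residues. Either way, measure the windows. Multiply fragment-end counts by genome size over mapped fragments, subtract equally normalised free MNase, and average around strong, isolated motifs facing the same way. Place your windows over those peaks, which may lie on just one flank, and use single-motif mutations where neighbours overlap.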